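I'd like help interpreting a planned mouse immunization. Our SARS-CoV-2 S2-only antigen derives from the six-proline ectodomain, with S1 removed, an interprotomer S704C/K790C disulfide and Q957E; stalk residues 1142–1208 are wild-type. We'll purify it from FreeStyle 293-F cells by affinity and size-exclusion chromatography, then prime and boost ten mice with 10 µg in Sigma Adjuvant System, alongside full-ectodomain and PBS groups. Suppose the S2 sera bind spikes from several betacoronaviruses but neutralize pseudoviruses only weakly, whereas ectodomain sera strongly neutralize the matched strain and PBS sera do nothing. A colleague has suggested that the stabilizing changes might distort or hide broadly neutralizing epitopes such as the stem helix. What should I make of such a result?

I'll start with what the stem helix experiences. It lies at roughly residues 1140–1165, essentially within the wild-type stalk and away from the disulfide, Q957E and the prolines. Through purification, mixing with adjuvant and drainage to a lymph node, it remains a flexible segment with no membrane nearby to obstruct it. Its antibodies recognize a short, largely linear helix, so distant substitutions would have to immobilize or bury it to matter. That seems unlikely, particularly since the ectodomain shares the prolines and still presents a working spike.

I can make a better case for a local effect at the fusion peptide, because F817P lies within that epitope. This could cost some antibodies, but those generally neutralize modestly, so restoring them would hardly close the gap.

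What does a B cell meet, then? It sees a large conserved surface, much of it normally covered by S1. Antibodies raised there can bind spike on an assay plate yet rarely reach their sites on a virion. Stem helix antibodies are usually a small, moderately potent minority. The ectodomain, meanwhile, offers the receptor-binding domain, which elicits potent neutralizers.

I would read the result as the expected behavior of an S2 immunogen: broad binding with weak neutralization, giving no particular evidence of damaged epitopes. Binding of a stem helix antibody such as S2P6 to the antigen would test your colleague's idea directly, and a stem peptide ELISA would show whether the mice responded there. Protection remains possible through Fc-mediated functions, which pseudovirus neutralization does not measure.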